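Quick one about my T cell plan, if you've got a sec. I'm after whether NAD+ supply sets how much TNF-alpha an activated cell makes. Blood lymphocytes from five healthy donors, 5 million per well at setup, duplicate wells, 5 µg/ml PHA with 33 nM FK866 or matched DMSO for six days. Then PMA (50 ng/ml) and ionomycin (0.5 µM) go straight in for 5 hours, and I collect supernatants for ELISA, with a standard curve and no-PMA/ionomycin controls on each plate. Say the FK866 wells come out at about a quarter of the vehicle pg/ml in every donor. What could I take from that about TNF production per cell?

The ELISA concentration reflects the number of producing cells multiplied by their average output, plus whatever TNF was already in the medium. Reading it per cell requires similar numbers of live cells at restimulation, but these wells were matched only six days earlier.

That is the main risk. PHA drives T cells to proliferate and raises their NAD+ demand, while 33 nM FK866 is well above the concentration needed to inhibit NAMPT. Over six days, it should both curb expansion and kill many activated cells. A fourfold gap in live cells would explain the entire result. As a rough illustration, vehicle cells merely doubling while treated cells fall to half their starting number would suffice, and a gap that large or larger is quite plausible. Agreement across donors would not help, because the same loss would occur in each.

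A smaller concern is TNF carried over from the PHA culture, since the medium is not replaced. The wells without PMA and ionomycin measure this, so it can be subtracted. Neither those wells nor the standard curve corrects for cell number.

The result would therefore show that FK866-treated cultures yield about 75% less TNF, but it would not establish any fall per cell. Fewer living cells probably explain much of it, and output per survivor could be lower, unchanged or even higher. To find out, wash and count the cells on day six, then restimulate equal viable numbers with drug or vehicle maintained. Ideally, add intracellular TNF staining with brefeldin A, gated on live CD3-positive cells. Because survivors may be enriched for poorly activated cells, also test around 48 hours, after confirming that NAD+ has fallen while viability is intact. Rescue with nicotinic acid or nicotinamide mononucleotide would then tie any per-cell defect to NAD+ supply.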